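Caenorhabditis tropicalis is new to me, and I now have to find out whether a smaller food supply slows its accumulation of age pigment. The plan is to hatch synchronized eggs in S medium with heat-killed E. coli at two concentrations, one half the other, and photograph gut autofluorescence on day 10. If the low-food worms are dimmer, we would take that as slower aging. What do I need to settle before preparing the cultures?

A day-10 fluorescence reading reflects both how a worm developed and how it aged afterward. A worm that never grew up tells me nothing about adult aging. In C. elegans fed frozen, heat-killed HT115(DE3) in peptone-free S medium, halving a ration that supports normal growth can send larvae into dauer arrest. Live bacteria can be diluted some 30- to 40-fold before that happens. Those margins come from hands-on culturing and lack a documented dilution series. My species may differ, so I won't assume it has food to spare.

The main change is therefore to keep all larvae fully fed and start the diets in adulthood.

For food, I'll freeze and thaw the pellet, heat it at 80°C for 1 hour, and resuspend it in S medium at 9 × 10^9 cells/mL. Each well of a 12-well plate gets 1.55 mL, renewed every 3 days, at 20°C and 135 rpm.

That recipe is for C. elegans, so I need to establish that my worms mature on it. I'll set up three wells of 25–50 synchronized eggs at full strength, plus three at half strength in case we later want to restrict larvae. I'll count adults on days 3–5, before offspring mature, and identify dauers by survival in 1% SDS. Any ration on which larvae mature is usable for that batch. Should the full ration fail, I'd first try more food, or else rear on live bacteria and switch the adults to killed food, watching for live carryover.

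Adults cannot become dauers, but a half ration could either benefit or starve them, so the fully fed control stays. I'll rear the experimental cohort on the full ration that passes, look for adults at about 72 hours, and once they are mature, wash them and divide them between the two diets for imaging on day 10.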